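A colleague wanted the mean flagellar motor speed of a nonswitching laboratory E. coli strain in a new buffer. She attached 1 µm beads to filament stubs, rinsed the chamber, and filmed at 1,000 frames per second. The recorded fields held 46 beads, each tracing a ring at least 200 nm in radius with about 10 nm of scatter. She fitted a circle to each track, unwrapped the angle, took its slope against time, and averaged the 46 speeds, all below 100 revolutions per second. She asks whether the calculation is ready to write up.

Yes, her calculation is appropriate. Averages from circular tracks become misleading when the circles are a minority chosen from a field of blobs. Many blobs can be real rotors, and the clear circles can be the slow ones. Adding the blobs to an angle analysis then loses turns, because noise carries their apparent positions across the orbit's center. Such data need both selection and speed measurement from the directional power spectrum of x + iy.

Here, however, every recorded bead traced a ring and every one entered the average. No choice based on appearance could have removed faster motors. The radius is also at least twenty times the scatter, so false center crossings are not a practical concern. With more than ten frames per revolution, unwrapping is unambiguous.

She should keep the slopes, divided by 2π if the angles are in radians, and report their mean, their spread and the number of beads. The methods should give the bead size and state that all recorded beads were included. No reanalysis is needed.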